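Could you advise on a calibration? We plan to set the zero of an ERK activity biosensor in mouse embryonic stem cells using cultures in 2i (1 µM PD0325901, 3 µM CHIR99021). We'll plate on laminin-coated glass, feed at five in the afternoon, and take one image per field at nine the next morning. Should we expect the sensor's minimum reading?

You can forget photobleaching, with only one exposure per field.

I would ask instead who has shown that your zero is zero. Suppression usually leaves something behind, and a responsive system reveals it. Bacterial geneticists see this when a highly active transposase, an enzyme that relocates DNA, wipes out a strain despite being switched off, probably through leaky production. Your sensor could similarly register ERK that escapes inhibition. The floor would read high, and subtracting it would erase weak but real signals elsewhere.

So you may well get more than the minimum. You image 16 hours after feeding, and in the presence of CHIR, phosphorylated ERK can return from about eight hours despite the PD. The remainder appears to matter biologically, since Nanog autorepression persists in 2i but disappears with PD alone.

Set your zero with cells adapted for two passages to 1 µM PD alone in serum/LIF. The rebound isn't a universal finding, so run both conditions on one membrane at 1, 4, 8 and 16 hours, probing phosphorylated and total ERK. Accept a reference only if phosphorylation is undetectable at imaging time.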